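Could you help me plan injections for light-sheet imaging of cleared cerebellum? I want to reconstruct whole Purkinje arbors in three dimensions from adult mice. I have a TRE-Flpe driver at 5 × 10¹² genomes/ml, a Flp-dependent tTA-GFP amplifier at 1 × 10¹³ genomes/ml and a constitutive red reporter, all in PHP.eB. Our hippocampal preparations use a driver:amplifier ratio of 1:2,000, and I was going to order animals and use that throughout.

A quick run at 1:2,000 would probably give nearly empty volumes, and you might wrongly blame clearing or failed infection. An infected cell stays dark until leaky Flpe recombines an amplifier and starts tTA feedback. How readily this happens varies with cell type, and Purkinje cells need around 30–300 times more driver than hippocampal neurons.

1. Centre your pilot on 1:30. The ratio is (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume).

2. Mix 6 µl of undiluted amplifier, 2 µl of fivefold-diluted driver and 2 µl of twofold-diluted red reporter. With your titres, this gives 1:30 with amplifier at 60% of the volume. Never thin the finished mixture to get fewer cells, since switching falls nonlinearly as genomes per cell decrease.

3. Make flanking mixtures at 1:10 and 1:100 by diluting the driver about 1.7-fold and 17-fold instead. Leave everything else fixed and use replicate animals. The cerebellar starting ratio rests on little evidence, so this check with your own stocks matters.

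4. Inject about 250 nl locally. Retro-orbital delivery is unlikely to label enough cells.

5. After three weeks, inspect native fluorescence in ordinary sections, so that clearing losses cannot confuse the result. Count green cells among red Purkinje cells. Expect something like one in ten, sometimes just one or two per section, with a few granular layer interneurons too.

6. If red is strong and green is scarce, add driver. If red is weak, investigate delivery or tropism. If the cells stay unlabelled even with plentiful driver, consider another serotype.

7. Choose the ratio that separates arbors slightly away from the crowded injection centre, then confirm that the signal survives your clearing protocol.

If you keep animals much longer, check cell health, because sustained tTA and Flpe expression may be toxic.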